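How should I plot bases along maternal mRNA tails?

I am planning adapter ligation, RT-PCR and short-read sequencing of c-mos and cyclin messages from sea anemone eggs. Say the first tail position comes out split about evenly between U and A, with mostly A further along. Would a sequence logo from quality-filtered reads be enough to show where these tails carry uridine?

That logo would probably exaggerate the uridine. With these messages, amplicons give a near-even split, whereas ribodepleted RNA-seq gives only a few percent U. Filtering the same reads cannot rule out bias from making the library.

Get independent ribodepleted data from the same egg stage and pull a few dozen reads per gene that cross into the tail. Confirm the boundary on the genome, then calculate U counts over tails reaching each position. Plot the methods side by side, and label the peak unresolved unless both support it.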